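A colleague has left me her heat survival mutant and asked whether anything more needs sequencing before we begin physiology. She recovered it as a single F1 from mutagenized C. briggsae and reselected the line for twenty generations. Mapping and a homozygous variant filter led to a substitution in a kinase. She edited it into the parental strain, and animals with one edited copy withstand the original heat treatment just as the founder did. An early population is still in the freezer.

The question for me is whether the allele found in the late line can account for the first animal. After selection in the F1, that sometimes fails. A founder can owe its phenotype to two recessive mutations, each in one copy, and selfing can then fix one and remove the other if its homozygotes are dead or sterile. The warning would be a rebuilt allele that protects only when homozygous.

Her edited animals settle this. They have one copy, none of the other induced changes, and the founder's tolerance under the same treatment. This is a dominant allele that is sufficient by itself, and the ordinary filter found it. Sequencing the frozen population for a missing partner would serve no purpose.

I will tell her that the gene identification stands. After confirming the edit in my working plates, I will start the physiology with the edited strain, using the parent as the control and including both heterozygotes and homozygotes to see whether copy number affects the response.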